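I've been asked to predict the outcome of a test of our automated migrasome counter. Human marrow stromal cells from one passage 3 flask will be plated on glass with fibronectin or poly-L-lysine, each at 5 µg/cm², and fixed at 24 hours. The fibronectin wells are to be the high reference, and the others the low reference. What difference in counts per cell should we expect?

Donor variation can't confuse this comparison, because both sets come from one flask. The weak point is that "high" and "low" have been assigned by how well each condition supports a single pathway. Withdrawing support from one pathway needn't lower an output that another also feeds, so such references can even change places.

Our labels assume that migrasomes require crawling. These cells also form them in place as their edges draw inward, so we could blame a working counter for reporting many in the low wells.

I expect poly-L-lysine to give the higher count. That direction comes from limited observations of this cell type, probably reflects firmer fibre anchoring, and tells me little about the size of our difference. I'll drop the labels and have both coatings counted by hand, around the complete perimeter of over 50 cells each in three independent platings. We'll judge the software against those counts, and use poly-L-lysine as the high reference if its lead holds.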